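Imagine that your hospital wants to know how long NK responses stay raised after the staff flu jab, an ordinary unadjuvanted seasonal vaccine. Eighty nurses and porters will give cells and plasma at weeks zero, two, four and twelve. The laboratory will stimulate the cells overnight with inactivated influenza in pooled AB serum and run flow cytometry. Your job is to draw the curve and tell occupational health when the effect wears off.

Most of you would plot CD107a or CD25 against time. You'd probably get a nearly level line, and you might report that there was nothing to wear off. But in pooled serum, flu switches those markers on before the jab, and with the same serum throughout they barely respond to vaccination. You can't time a decline without first seeing a rise.

So plot IFN-γ, thawing each person's visits together, and draw separate curves for staff with and without cytomegalovirus antibodies. Expect an average rise at two to four weeks, chiefly in the seronegative group, fading by twelve. Use group means, because plenty of people won't rise at all.

That tells you about their cells. To follow their antibodies, hold the baseline cells constant, add plasma from each visit, and read CD107a, keeping any different vaccine types apart.

Not every laboratory sees the same thing, so test both assays on a handful of staff first, with IgG-depleted serum as a control. Then give occupational health two time courses, one for the cells and one for the antibodies.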